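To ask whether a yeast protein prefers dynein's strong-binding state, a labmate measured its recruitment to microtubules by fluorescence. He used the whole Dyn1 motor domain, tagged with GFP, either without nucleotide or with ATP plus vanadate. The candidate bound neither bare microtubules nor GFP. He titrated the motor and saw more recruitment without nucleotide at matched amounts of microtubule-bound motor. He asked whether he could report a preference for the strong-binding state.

Recruitment signals arise when dynein occupies the microtubule and the partner binds that dynein, so they reflect both occupancy and conformation. The conformation of the microtubule-binding domain follows the alignment of the stalk helices.

That alignment becomes a cloning concern when a shortened stalk is fused to seryl-tRNA synthetase, where four residues can switch the register. A Dyn1 3015–3309 fusion behaves as weak 89:82 and can obscure a partner. Such experiments call for grafting 3097–3220 onto the synthetase's coiled coil, or for 3019–3309 cross-linked through K3077C/A3250C in non-reducing buffer.

He used the whole motor domain, however. Its stalk remains attached to the ring, and nucleotide controls the state, with no artificial junction to impose a register. Omitting nucleotide gives strong binding, while ATP plus vanadate gives weak binding. He also compared equal occupancies and excluded binding to the tag or to microtubules alone.

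His reading is sound, and no new construct is needed. He should plot recruited partner against bound motor for both conditions and report the preference as planned.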